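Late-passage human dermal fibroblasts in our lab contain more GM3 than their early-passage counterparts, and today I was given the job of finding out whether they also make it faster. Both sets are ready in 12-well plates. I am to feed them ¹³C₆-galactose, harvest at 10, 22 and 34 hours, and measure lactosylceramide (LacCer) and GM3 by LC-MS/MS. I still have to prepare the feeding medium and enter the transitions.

The glucose stays at 25 mM, with 2.5 mM tracer added. Although dilution arithmetic favors less, reduced-glucose and glucose-free media are both reported to label much worse, possibly because underfed fibroblasts build less lipid. Evidence is sparse, but I can check with a day's labeling at 0, 5 and 25 mM, comparing labeled amount per milligram of protein.

My singly charged precursors need shifts of both 6.02 and 12.04. UDP-galactose also feeds UDP-glucose, so most labeled LacCer and GM3 should carry two heavy hexoses even in this rich medium.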